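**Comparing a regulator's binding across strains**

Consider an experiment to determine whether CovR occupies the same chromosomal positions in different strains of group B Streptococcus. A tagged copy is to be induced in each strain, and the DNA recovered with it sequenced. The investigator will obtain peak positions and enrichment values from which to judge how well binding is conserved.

Use two inducer doses per strain, such as 50 and 200 ng/ml anhydrotetracycline, because a single low dose can make conserved sites appear strain-specific. Measure CovR abundance by immunoblotting and phosphorylation by Phos-tag electrophoresis. Instead of counting peaks, compare enrichment at each site, treating promoters and other regions separately.

Unequal phosphorylation can obscure sites in either strain, although lower protein levels or poorer recovery could also explain missing peaks. Results vary between laboratories, so check your system before claiming specificity. Accept as shared every site that passes in each strain at either dose.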